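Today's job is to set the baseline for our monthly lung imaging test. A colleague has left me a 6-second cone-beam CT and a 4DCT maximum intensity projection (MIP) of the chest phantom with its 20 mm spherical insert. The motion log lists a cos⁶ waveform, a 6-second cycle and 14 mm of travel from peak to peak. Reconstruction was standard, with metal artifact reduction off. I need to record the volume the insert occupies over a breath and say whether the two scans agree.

The number to settle first is the amplitude. The log gives the full travel, so the amplitude from center is half of that, 7 mm.

This matters because fast scans of exhale-weighted motion can fail suddenly. Once a target of this size reaches about 15 mm amplitude, meaning 30 mm of travel, the briefly visited positions are too poorly sampled to outline. Only about 1.2 times the resting volume survives. Up to 10 mm amplitude, however, the outline should match the MIP. At 7 mm I am comfortably inside that range, and the insert travels less than its own diameter. Metal artifact reduction can bring the failure on earlier, but it was off. I can read this scan in the normal way.

First comes the geometry. The resting insert occupies π × 2³/6 = 4.2 cc. Its travel adds a cylinder 2 cm wide and 1.4 cm long, which holds 4.4 cc. Both images should therefore give something near 8.6 cc, with a length near 34 mm.

Next I will segment each dataset at −600 HU, then trim any streaks manually while keeping one lung window throughout. Those settings go on the baseline sheet so that next month's operator can reproduce them.

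After that I will fuse the images using the parts of the phantom that stay still. I will note both volumes and calculate Dice as 2 × intersection / (fast-scan volume + MIP volume). Similar volumes and a score of roughly 0.8 would indicate a complete envelope.

The cycle is no longer than the acquisition, so the scan contains every phase and I do not need repeats to catch a missed part of the breath. Provided the comparison holds, I will enter the fast-scan volume as the baseline, together with the motion settings it applies to.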